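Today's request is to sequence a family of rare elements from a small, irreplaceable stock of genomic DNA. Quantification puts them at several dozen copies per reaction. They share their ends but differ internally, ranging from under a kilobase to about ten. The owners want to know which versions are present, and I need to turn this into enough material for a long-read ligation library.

My first instinct is to sort by size before the small molecules take over. What supports that, though? Only two efficiencies I made up, compounded forty times. That calculation ignores what happens when I purify and restart the reaction. Long products can persist, probably because reagents are replenished and primer artifacts removed.

So I'll start with six outer-primer cycles and two cycles adding unique molecular identifiers and universal tails, with beads after each stage. All the tagged material goes into ten long-range cycles, extending at 65°C for ten minutes. I'll purify at 1.0×, recover 30 µl, and put a third into new mix, repeating until I've done four rounds. Six parallel reactions should be reasonable, given that only around a tenth of the copies will be recovered.

The gel ought to show bands throughout the range. Since the evidence doesn't extend beyond proviruses in human DNA, I'll pilot one reaction and compare its deduplicated lengths with limiting dilution. Only missing long products would justify fractionation. Even with good agreement, I won't claim unbiased proportions.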